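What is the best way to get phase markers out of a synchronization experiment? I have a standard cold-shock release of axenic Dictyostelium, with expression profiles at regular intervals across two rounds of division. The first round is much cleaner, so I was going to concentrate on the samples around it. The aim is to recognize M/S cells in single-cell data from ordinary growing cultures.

What stands out is that your cleanest division comes straight after the cold, whereas the cells you want to classify were never chilled. That round is a weak match for their M/S expression. In addition, RNA runs ahead of visible division, so samples surrounding it catch the G2 growth program and may yield markers for the opposite phase.

Take the lead-up to the second round, typically 5–7 hours after release, and compare it with the growth phase at about 3 hours. Set the first two hours aside. Your markers are the genes that reach their maximum in the later window and are significantly higher than at 3 hours.

Treat those times as a lightly supported starting point that may vary with strain and medium. To verify them, cluster your single cells, identify the cytokinesis and translation groups, and ask at which hours their markers preferentially peak, using hypergeometric tests over the genes common to both datasets. The finished signature should fade after the second division and should not be mainly ribosomal. A PCNA reporter offers an independent test.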